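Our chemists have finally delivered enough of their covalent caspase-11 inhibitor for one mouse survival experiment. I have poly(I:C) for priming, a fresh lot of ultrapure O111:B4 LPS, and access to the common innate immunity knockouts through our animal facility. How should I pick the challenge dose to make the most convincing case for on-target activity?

Most people would pick whichever dose best separates wild-type from *Casp11*−/− survival. However, poly(I:C) can leave that dose dependent on TLR4, letting a TLR4 antagonist look on-target. Order *Tlr4*−/− mice and let them set the challenge. Prime all three strains, try doses around 25 mg/kg in PBS, and watch past 48 hours. This starting value comes from just one colony. Keep the smallest dose that reliably takes *Tlr4*−/− animals to humane endpoints, as long as *Casp11*−/− animals retain an edge, even if only a quarter survive. Then ask whether your inhibitor protects the *Tlr4*−/− strain.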